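Adhesion peptides are blended into polyvinyl alcohol fibers to give cultured cells a foothold. Rinsing the cured fibers in water removes the peptides without visible damage, unless a sodium hydroxide soak comes first. Why that soak works is unknown.

Accutase is used to detach macrophages for flow cytometry. Warm, prolonged digestion also lowers their staining for the surface marker CD11b, probably by cleaving it. The rinse, and probably the digestion, takes away more than was intended, and the sample seems never to have had it.

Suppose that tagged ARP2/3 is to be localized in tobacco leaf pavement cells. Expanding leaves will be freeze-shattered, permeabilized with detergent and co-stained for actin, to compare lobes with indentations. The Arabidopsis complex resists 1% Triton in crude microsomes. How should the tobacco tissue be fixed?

Permeabilization, like the rinse and the digestion, stands between an exposed component and its measurement. If it removes ARP2/3, occupied sites will be scored as empty.

In Arabidopsis, the complex can wash out after aldehyde fixation, notwithstanding the microsome result. As with the fibers, the known remedy is a pretreatment, here the crosslinker MBS. Milder detergent alone is unproven. For tobacco, extraction is a suspicion that needs a pilot. Apply 400 µM MBS for 20 minutes, then 200 µM with 2% formaldehyde and 0.5% glutaraldehyde for an hour, both with 0.05% Triton. Shatter and permeabilize in 0.1% Triton. Image beside MBS-free and untagged controls at identical settings, and keep MBS if it raises specific signal in actin-labelled cells.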